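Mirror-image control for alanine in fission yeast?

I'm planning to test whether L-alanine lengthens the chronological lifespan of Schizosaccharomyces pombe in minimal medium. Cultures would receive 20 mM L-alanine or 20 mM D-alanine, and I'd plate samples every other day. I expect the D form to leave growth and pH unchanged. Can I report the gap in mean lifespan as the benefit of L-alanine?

That gap equals the full benefit only if D-alanine has no effect on survival, and there is a reason to check. In the budding yeast BY4741 in synthetic complete medium, D-serine is inactive on lifespan at 5 mM yet extends it at 10–30 mM, by an unknown mechanism. It does so even though it cannot replace L-serine nutritionally and, at 10 mM, does not alter medium pH. This doesn't establish what D-alanine does in your organism, but it shows that growth and pH cannot clear a lifespan control.

In a single batch, age triplicates with nothing added, 20 mM L-alanine, 20 mM D-alanine and 20 mM sorbitol. Compare mean lifespans with confidence intervals.

D-alanine qualifies as a negative control if it tracks the untreated cultures. A departure that sorbitol reproduces points toward osmolarity, while one that sorbitol lacks suggests activity of D-alanine itself.

Report L minus untreated as the benefit, and describe L minus D as the stereospecific advantage.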